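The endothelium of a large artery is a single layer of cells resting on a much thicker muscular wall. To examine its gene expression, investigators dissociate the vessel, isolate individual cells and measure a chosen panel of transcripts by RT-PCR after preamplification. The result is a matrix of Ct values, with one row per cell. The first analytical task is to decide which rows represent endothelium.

Base this decision on marker levels. Fresh aortic endothelial cells can all contain traces of the muscle transcript Myh11, so insisting on its absence may discard the whole population. Some filter is still needed, because sorting lets contaminants through.

Use intron-spanning assays, and begin with visually confirmed single cells expressing Gapdh and Hprt. Display the Myh11 Ct values of Cdh5-positive candidates alongside those of smooth muscle from the same vessel. Where candidates are broadly but weakly positive, average the two medians to obtain a provisional boundary, which must lie in a clear gap. Candidates with higher Ct values or no signal pass, and overlapping cells remain unassigned.

Next, test both lineages independently. Accepted cells should generally express Gpr116 and Eltd1, while the muscle genes Lgr6 and Mrgprf should be weak or absent. Remove Ptprc-positive cells, and check that conclusions withstand shifting the boundary by one or two cycles.

The aortic pattern rests on little evidence. Strict exclusion can serve well in lung, brain and skeletal muscle, so relax it only when the plotted data justify doing so.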